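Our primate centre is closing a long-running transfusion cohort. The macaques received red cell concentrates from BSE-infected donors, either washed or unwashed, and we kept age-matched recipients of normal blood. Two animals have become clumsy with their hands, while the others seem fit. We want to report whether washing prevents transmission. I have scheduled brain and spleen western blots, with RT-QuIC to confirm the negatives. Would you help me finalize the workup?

Add spinal cord histology for the whole cohort. Macaques exposed to blood products can develop spinal disease without classical vCJD, and amplification assays such as RT-QuIC can miss most such cases. Your tests could therefore agree on a negative result in an affected animal. The primate evidence is sparse and does not establish what washing does, so let the following comparison decide.

1. Before necropsy, document dexterity and limb and tail strength in every macaque, including the fit animals and controls.
2. Take the brain with brainstem, the spleen, and the full cord with dorsal roots. Divide brain and spleen equally between fixative and freezer. Fix cord from the neck, thorax and lumbar region, freezing only small pieces between, since lesions may occupy just a few segments.
3. Run your proteinase K blots. Whatever they show, perform prion protein (PrP) immunohistochemistry on every fixed tissue. SAF-32 works in mice, but check your antibody and pretreatment on positive and old uninfected macaque cord.
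4. Have a pathologist score coded haematoxylin and eosin slides for spongiform change and neuronal vacuoles at each brain region and cord level. Your controls define the limits of normal ageing.
5. Record resistant PrP or specific deposits at any site as infection, identifying cord-only and symptom-free cases. Record unexplained signs or excess lesions without PrP as suspected atypical disease. Write "no infection detected" only if signs, lesions and abnormal PrP are all absent. Without cord sections, an otherwise negative animal is indeterminate.
6. Check the clumsy pair for arthritis, cord compression and other causes. If nothing explains their signs, they remain suspected despite negative RT-QuIC, and frozen tissue may need bioassay.
7. Estimate protection as 1 − (washed attack rate/unwashed attack rate), first from blots, then from all infections, then including suspects. Use confidence intervals suited to small groups.

If protection dwindles along that series, washing may be altering the disease that appears more than preventing it.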